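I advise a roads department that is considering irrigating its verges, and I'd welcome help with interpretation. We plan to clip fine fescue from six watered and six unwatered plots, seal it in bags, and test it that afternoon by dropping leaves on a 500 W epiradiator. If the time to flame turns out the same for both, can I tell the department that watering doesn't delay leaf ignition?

Not if both times are close to zero. You would be looking for a treatment effect under a challenge that may overwhelm treated and untreated samples alike. When both respond faster than you can reliably start the clock, even a severalfold difference is invisible.

Extra leaf water could slow ignition, but fescue is so thin that contact with the disc may dry and light it almost in one moment. Wetter leaves might last long enough to time, though you can't count on that. The error would be towards no effect, and the department might reject something useful.

Fine grass can ignite instantly on a 500 W disc, and delays of about 1–4 s emerge when it is heated less strongly, on mesh 1 cm above the surface. Use 2-mm wire mesh, verify 370–400 °C there with a thermocouple, and film 0.2 g portions of 2-cm pieces. Start with your driest and wettest clippings. Adjust the height until the driest clearly outlast placement and the wettest still flame, and use that one height for all twelve plots before interpreting any similarity.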